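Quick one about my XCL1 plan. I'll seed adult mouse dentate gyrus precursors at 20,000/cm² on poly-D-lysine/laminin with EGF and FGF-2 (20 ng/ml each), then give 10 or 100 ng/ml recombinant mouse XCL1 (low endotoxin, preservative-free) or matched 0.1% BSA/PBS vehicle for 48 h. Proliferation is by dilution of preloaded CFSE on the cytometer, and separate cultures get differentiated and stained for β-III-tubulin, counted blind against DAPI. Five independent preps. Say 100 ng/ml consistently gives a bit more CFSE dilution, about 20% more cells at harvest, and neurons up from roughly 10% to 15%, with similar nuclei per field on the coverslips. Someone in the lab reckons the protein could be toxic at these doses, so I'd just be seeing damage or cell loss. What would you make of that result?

Let's draw what toxicity would predict and put our numbers beside it. At about 10 kDa, 100 ng/ml XCL1 is roughly 10 nM, an ordinary signalling concentration for a chemokine. We have no preservative, little endotoxin and matched BSA, so there's no obvious culprit in the tube either.

First, could damage mimic proliferation? Leaky cells can lose CFSE, and killing slow dividers would leave a dimmer population. But both should cost us cells, and we harvest 20% more. That gain is about a quarter of a doubling, which predicts roughly 17% less CFSE per cell if it all comes from division. So our small dye shift and our count fit together. Better survival could contribute, but that would hardly be toxicity.

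Next, could selective death enrich for neurons? We start with 100 cells, ten of them neurons. To make those ten into 15%, we must drop to about 67 cells, losing a third of the culture while sparing every neuron. Similar nuclei per field argues against anything that large. We could imagine extra division exactly replacing the dead cells, but that needs a coincidence repeated across five preps, with no evidence pointing to it. With the total unchanged, we have about 50% more β-III-tubulin-positive cells per field.

So we can take the result as it stands: 100 ng/ml XCL1 modestly increases precursor proliferation and the yield of young neurons in these cultures. Damage or cell loss is a poor explanation, and the plan doesn't need changing on that account. We haven't established whether the extra neurons come from fate choice, expansion of neuronal progenitors or better neuronal survival, but that is a follow-up question about a real effect.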